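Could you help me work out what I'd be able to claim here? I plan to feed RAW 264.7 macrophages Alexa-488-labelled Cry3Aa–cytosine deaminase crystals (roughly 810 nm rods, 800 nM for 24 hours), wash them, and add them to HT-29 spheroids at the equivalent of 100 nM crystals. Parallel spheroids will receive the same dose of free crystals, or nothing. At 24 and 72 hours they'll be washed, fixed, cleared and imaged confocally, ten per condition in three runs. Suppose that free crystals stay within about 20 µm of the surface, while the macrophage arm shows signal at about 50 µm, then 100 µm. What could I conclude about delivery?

I picture a free crystal meeting tightly joined HT-29 cells. It is too large to pass between them, whereas a crystal inside a macrophage can travel with a cell that deforms and crawls. Could surface material instead be buried as the spheroid grows? That would need to add tens of micrometres of overlying tissue, and it should bury free crystals too. Their staying within 20 µm argues against it.

Then I follow the engulfed crystal, which may spend up to four days in an acidic, proteolytic compartment. Could I be seeing only released dye? Small soluble fragments should largely wash out during processing, so they are unlikely to explain a retained signal advancing to 100 µm, especially if it is punctate. However, Alexa 488 stays fluorescent when its protein unfolds or is cleaved. The crystal may protect the enzyme, but fluorescence cannot tell me how well.

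The macrophage, meanwhile, may divide, die or pass cargo to neighbours. That could change which cell holds the label without undoing its inward transport. A macrophage marker would identify the holder, and spheroids given unloaded macrophages would check their autofluorescence.

I would conclude that macrophages carry crystal-derived material substantially deeper than free crystals penetrate, reaching about 50 µm at 24 hours and 100 µm at 72 hours in this model. Claiming delivery of active enzyme would additionally require showing 5-fluorocytosine conversion or prodrug-dependent killing at those times.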